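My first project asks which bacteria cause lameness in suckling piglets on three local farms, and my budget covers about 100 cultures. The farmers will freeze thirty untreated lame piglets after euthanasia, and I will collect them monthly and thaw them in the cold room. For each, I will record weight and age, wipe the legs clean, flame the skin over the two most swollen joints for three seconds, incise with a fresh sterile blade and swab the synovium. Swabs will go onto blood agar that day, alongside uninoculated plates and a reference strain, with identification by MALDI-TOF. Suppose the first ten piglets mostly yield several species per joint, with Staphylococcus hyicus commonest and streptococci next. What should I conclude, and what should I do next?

Several species per joint makes me suspicious, since I would expect most septic joints to be dominated by one organism. Staphylococcus hyicus and streptococci can both cause piglet arthritis, but both also live on piglets, so their names alone settle nothing. Mixed infection through knee abrasions is possible, though I doubt it explains most of ten animals.

My blade opens the joint, but it also travels through the skin first and can carry whatever survives there onto the synovium. Three seconds of flame may do little to bacteria in follicles and scabs, especially on a cold leg wet from thawing, and wiping may spread them as well as remove dirt. A fresh sterile blade is only sterile until that first cut. My uninoculated plates and reference strain test the medium and identification, so they could look perfect throughout.

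Spread after death seems a weaker explanation, because I would expect more gut organisms if the carcasses had stayed warm. Freezing may kill fragile pathogens, and plain blood agar will miss some, which limits what I can rule out, but neither readily explains the extra species. Misidentification by MALDI-TOF would not turn a pure culture into visibly mixed colonies. Skin carry-over is my leading explanation, though it is unproven.

For now I will treat the first ten piglets as uninterpretable and name no leading cause. On the remaining twenty, I will peel the skin back, sear the exposed capsule and enter it with a second sterile blade. I will also culture one normal-looking joint per piglet in the same way, bringing my total to about eighty cultures. If those joints stay clean while swollen ones yield a dominant organism, I can reasonably attribute the arthritis to it, even if it is S. hyicus. If they grow the same mixture, I will pause collection and trace the contamination.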